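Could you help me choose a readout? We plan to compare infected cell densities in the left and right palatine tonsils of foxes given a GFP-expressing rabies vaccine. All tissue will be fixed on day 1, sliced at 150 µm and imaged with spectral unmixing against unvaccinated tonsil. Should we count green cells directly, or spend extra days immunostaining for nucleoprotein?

Autofluorescence is the usual concern in tonsil, but your unmixing controls deal with that. What made me pause is that you would be identifying infection through a stand-in. If a stand-in fades as infection ages, older infections drop out of the count. In fox tonsils, some cells rich in nucleoprotein show no GFP by days 2 and 3, probably because soluble GFP is lost faster, so green counts can exaggerate clearance.

That error needs time to develop, however, and all your tissue comes from day 1, when the two markers coincide. The antibody should pick out the same cells on both sides, at greater cost. Count the green cells in systematically sampled slices, and divide by the whole volume surveyed.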